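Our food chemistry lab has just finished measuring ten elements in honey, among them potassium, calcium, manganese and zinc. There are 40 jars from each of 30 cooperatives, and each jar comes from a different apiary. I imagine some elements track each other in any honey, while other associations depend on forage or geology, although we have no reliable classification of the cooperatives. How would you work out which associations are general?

Loadings estimated from one cooperative carry that cooperative's noise, so two PCAs will disagree even about a pattern they share exactly. Rotating toward maximal congruence only partly repairs this, and the customary .95 is often missed. A result of .89 would therefore say little against sharing. I would fit everything together, using common and cluster-specific simultaneous component analysis, and see whether equal loadings cost much fit.

Begin by standardizing the elements within cooperatives. Set the component total Q from chemical knowledge if possible. A scree plot often suggests too few, so carry its second choice along too.

The model for cooperative i in cluster k is Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ, with Q−s general columns in C, s specific columns in Bₖ, and uncorrelated, unit-variance scores. Get starting values for C from all jars pooled, and for Bₖ from each cluster's residuals. Then repeat three updates to convergence. Set Fᵢ = √40·UVᵀ, where UDVᵀ is the SVD of Xᵢ[C, Bₖ]. Regress the stacked data on the common scores to renew C. Regress each cluster's data on its specific scores to renew Bₖ.

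To discover the clusters, move each cooperative to its best fit and re-estimate until nothing changes. Use 25 random starting partitions plus the all-specific model's partition, keeping the winner. Decide how many clusters you need by a scree test on all-specific models.

Now comes the decisive comparison. Plot R(s) = 1 − residual SS/total SS for every s from 0 to Q, and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. Only the plot can reveal that an endpoint is best. If Q is under four, take the smallest interpretable s after which gains are slight.

Rotate the two loading sets separately and report C as general. With Q, clusters and split all unknown, the chance of getting everything right is roughly even, so compare starts and nearby models.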